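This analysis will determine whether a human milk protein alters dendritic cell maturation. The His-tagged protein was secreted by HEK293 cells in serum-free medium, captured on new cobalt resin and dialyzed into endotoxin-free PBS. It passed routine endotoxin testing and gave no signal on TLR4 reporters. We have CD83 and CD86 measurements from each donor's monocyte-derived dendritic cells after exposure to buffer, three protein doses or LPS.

The analysis will proceed with the existing measurements. A negative TLR4 result can mislead when protein comes from lipid IVA strains of E. coli, because other bacterial stimulants may remain. Such material needs polymyxin B resin and a check on CD14-rich monocytic reporters. Our protein came from HEK293 cells, so that source of contamination is absent and no added cleanup is planned.

We will gate viable single cells, confirm the LPS response and compare each dose with buffer within donors. For both markers, we will report paired differences in log median fluorescence with confidence intervals.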